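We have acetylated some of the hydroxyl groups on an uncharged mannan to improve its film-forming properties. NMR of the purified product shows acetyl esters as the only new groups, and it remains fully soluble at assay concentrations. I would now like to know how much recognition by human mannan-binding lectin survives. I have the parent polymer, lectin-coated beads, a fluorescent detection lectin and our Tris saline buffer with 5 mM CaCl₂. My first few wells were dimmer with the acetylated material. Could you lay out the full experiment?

The usual approach is to titrate both polymers in one buffer containing 5 mM calcium, and its flaw is that it can exaggerate the loss when the derivative is carboxylated. With oxidized mannan, even a vast calcium excess is no guarantee, and a series extending to 30 and 100 mM is needed to see how much binding returns. Your only new groups are acetyl esters, which carry no charge. Both polymers are neutral, so that concern does not apply and your normal buffer will do.

1. Make fresh stocks of known dry mass. Correct for the added acetyl mass so that you compare equal amounts of mannan. Avoid alkaline storage, which hydrolyzes the esters.
2. Carry out capture, washes and detection in 20 mM Tris, 150 mM NaCl, 0.1% Tween-20 and 5 mM CaCl₂ at pH 7.4.
3. Prepare replicate twofold dilutions of each polymer, beginning at 100 ng/mL. The parent may saturate the beads' signal at only a few ng/mL, so go considerably lower. Add higher concentrations of the derivative if the signal ranges do not overlap.
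4. Include wells without polymer and subtract their fluorescence. Also include wells with 10 mM EDTA, which should eliminate calcium-dependent binding.
5. Choose a signal on the rising part of both curves and calculate R as the acetylated concentration divided by the parent concentration needed to reach it. The retained relative potency is 1/R. Check other signal levels to see whether one value describes the curves.
6. Repeat on separate days and give R with its uncertainty, the degree of acetylation and the buffer.

You can read an R reliably above one as weaker recognition caused by acetylation. It describes capture and detection together, so present it as potency in this assay and avoid calling it a binding constant.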